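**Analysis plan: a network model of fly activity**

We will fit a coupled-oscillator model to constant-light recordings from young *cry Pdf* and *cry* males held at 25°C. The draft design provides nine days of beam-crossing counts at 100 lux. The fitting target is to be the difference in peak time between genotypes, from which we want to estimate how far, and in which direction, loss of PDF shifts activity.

We will first expand the design to 30, 100, 300 and 1,000 lux, measured at the tubes along with irradiance, and run background-matched genotypes side by side. Across this range the *cry Pdf* peak moves about half a day, mostly by 300 lux, while controls barely change. A single fitting target could therefore take either sign, depending on the lamp setting.

Each group will contain about 30 males, entrained for six days in 12:12 light-dark. Phase will be each fly's fitted cosine peak on day two, since mutant rhythms tend to fade after four or five cycles. Groups with clustered peaks will receive a circular mean, and the others will supply no phase target. Mutant-minus-control differences will be wrapped as ((difference + 12) mod 24) − 12, with no direction assigned near twelve hours. Rhythmicity and period will come from days three to nine.

Without PER measurements, we will interpret the output as activity timing. The model will take intensity as an input and be fitted to the differences at all usable levels together.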